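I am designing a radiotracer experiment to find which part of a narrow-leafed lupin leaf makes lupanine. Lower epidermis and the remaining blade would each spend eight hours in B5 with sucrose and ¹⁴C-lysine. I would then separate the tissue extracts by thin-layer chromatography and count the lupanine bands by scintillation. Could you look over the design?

A band near background could make you wrongly dismiss the epidermis. Peels from one alkaloid-rich cultivar lose nearly their whole alkaloid pool within six hours in B5 feeding medium, and changing detectors will not prevent that.

Send the tracer up the petioles of intact leaves instead. Sample across 24 hours, peeling and immediately freezing both fractions before counting their lupanine. This order works with stable isotopes, although its superiority to peel feeding is undemonstrated. Counts cannot exclude rapid import, so verify the site with biosynthetic transcripts and mass spectrometry imaging of separate leaves fed stable-isotope lysine.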